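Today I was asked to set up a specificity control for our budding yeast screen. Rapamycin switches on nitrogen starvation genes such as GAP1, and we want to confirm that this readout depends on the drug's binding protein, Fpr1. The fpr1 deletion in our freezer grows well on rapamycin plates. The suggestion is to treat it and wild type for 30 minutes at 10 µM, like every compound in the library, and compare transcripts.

That concentration was chosen for the library, and rapamycin inhibits yeast growth at far lower levels. In great excess, a drug may reach its pathway without its usual partner, so even a resistant strain could respond and seem to fail my control. I will find the dose that inhibits wild-type growth by 90%, then test both strains with vehicle and about 1, 10 and 100 times that dose, alongside 10 µM. Whether bypass occurs here needs checking. I will assess Fpr1 dependence at the lowest clearly inducing doses and note the range where it holds.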